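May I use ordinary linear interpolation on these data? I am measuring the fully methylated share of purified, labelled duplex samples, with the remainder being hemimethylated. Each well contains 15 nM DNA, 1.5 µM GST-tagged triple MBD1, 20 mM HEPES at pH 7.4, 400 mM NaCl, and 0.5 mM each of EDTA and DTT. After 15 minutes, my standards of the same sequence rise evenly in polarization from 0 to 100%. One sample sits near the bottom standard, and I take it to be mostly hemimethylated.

Readings from this fusion can mislead near 150 mM NaCl, where it binds both methylation states about equally, probably through nonspecific charge interactions. Your wells already contain 400 mM with enough protein, and your standards show that the states are resolved. Go ahead and interpolate.

Fit the standards to mP = a + b × x, where x is the fully methylated fraction. For each sample, average the replicates and calculate x = (mP − a)/b. Report an interval that includes both replicate scatter and calibration error, and avoid extrapolating beyond the standards. As usual, confirm that total fluorescence is similar in samples and standards, which helps catch dispensing errors.

Your low sample is mostly hemimethylated, as you thought. If its interval includes zero, report the fully methylated form as not detected.

Performance of this assay has been uneven across laboratories, so keep checking the slope and residuals of the standards on each plate. Your present data give no reason to change the buffer or repeat the measurement.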